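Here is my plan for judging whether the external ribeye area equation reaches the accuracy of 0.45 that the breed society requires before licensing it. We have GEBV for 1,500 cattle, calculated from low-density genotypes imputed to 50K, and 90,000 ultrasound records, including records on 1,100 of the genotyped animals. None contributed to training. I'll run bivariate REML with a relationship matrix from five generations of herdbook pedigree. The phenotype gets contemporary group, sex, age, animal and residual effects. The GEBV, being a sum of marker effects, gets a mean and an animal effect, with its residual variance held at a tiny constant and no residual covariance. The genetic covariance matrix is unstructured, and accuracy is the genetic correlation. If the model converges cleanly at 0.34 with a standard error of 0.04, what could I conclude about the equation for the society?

Taken at face value, 0.34 with a standard error of 0.04 gives a 95% interval of about 0.26 to 0.42, which falls short of the requirement. Your animals were not used in training, so reused records are not flattering the equation, and the fixed effects cover the obvious management differences. But that interval assumes the model is right, and its upper end is only 0.03 below the threshold.

The assumption I would examine is the near-zero residual for the GEBV. A sum of marker effects is additive when the genotypes are correct. Yours are imputed, so each value includes error that need not pass from parent to offspring. The model also judges inheritance through the herdbook, where a wrong sire makes a perfectly calculated GEBV disagree with those of its supposed relatives. With the residual fixed, both kinds of discrepancy have to be absorbed as genetic variation.

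That would tend to inflate the GEBV's genetic variance without a matching increase in its covariance with ribeye area, pulling the correlation down even though the marker effects are no worse. Clean convergence would not reveal this, and 90,000 phenotypes would not correct it. How much would it take? Holding the other components steady, the variance would have to be inflated by about 75% to turn 0.45 into 0.34, which is a lot. However, inflation of only about 15% would mean that the corrected interval reaches 0.45. That is plausible, and it separates a demonstrated failure from an inconclusive test. Imputation error does reduce the accuracy breeders receive from this chip, but herdbook errors are no fault of the equation.

I think a shortfall is more likely than not, but you could not yet tell the society that it is established. Refit the same data with the GEBV residual variance and the residual covariance estimated. If the residual is negligible and the interval stays below 0.45, report that the equation misses the standard. Otherwise, give them the refitted estimate, and call it unresolved if its interval spans the threshold.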